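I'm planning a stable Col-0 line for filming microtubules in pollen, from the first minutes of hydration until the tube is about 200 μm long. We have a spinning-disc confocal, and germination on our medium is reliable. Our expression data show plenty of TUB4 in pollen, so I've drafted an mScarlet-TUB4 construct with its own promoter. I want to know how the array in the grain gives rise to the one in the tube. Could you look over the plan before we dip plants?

Change the construct to LAT52::mCherry-MBD, with the fluorophore at the N-terminus of the MAP4 microtubule-binding domain. This labels both grains and tubes. Your fusion can label tubes, but tagged tubulins stay largely diffuse in Arabidopsis grains, even under native promoters in their own mutants. You would miss the first half of your movie, and EB1 fusions would not rescue it.

1. Verify the domain's source before ordering. Conventional MAP4 is mammalian, although the pollen marker has been described as Arabidopsis-derived.
2. Transform wild-type plants, choose moderately fluorescent lines with filaments at both stages, and make them homozygous.
3. Compare grains and tubes with anti-β-tubulin staining of wild-type pollen, rejecting lines with extra bundling. Results are mixed between labs, so this check matters.
4. Confirm normal germination, tube growth and fertility. These cannot replace staining, because tubes grow almost normally without microtubules.
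5. Check that filaments vanish after about 15 minutes in 1.5 μM oryzalin.

Start filming dry grains in a humid dish, then add germination medium containing 0.5% agarose. Expect faint filaments within about two minutes.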